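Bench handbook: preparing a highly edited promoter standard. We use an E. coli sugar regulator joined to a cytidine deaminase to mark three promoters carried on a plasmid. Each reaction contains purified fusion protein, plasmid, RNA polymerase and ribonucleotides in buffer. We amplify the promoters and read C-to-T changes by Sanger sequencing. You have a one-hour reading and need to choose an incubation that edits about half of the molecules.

1. Plan on editing rising toward a plateau. In growing bacteria, it can peak after about a day and then fall, probably because edited cells are outgrown. This reaction contains only purified components, so nothing reproduces or competes, and ordinary accumulation kinetics apply.

2. Calculate k = −ln(1 − f)/t, where f is the edited fraction at a promoter's most edited base after time t. The logarithm allows for the shrinking supply of unedited molecules.

3. Incubate for ln(2)/k to reach one half. For example, a one-hour fraction of 0.20 would give k of about 0.22 per hour and an incubation of roughly three hours. Use the slowest promoter's rate if all three must reach the goal.

4. Amplify with a polymerase that tolerates uracil, because many proofreading enzymes stall on deaminated templates and would undercount them.

5. Read the finished standard before storing it, since the calculation assumes steady enzyme activity. If it falls short, replenish the enzymes and ribonucleotides and continue. Extra time will not cost you the edits already made.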